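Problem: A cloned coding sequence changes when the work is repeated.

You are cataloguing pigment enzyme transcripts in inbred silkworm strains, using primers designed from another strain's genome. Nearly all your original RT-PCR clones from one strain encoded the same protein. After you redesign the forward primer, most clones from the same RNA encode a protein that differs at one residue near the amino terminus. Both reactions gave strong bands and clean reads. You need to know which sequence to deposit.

Possible cause: Both sequences may be real. Even a homozygous animal can carry duplicated first exons that splice onto shared downstream exons. If their 5′ untranslated regions (UTRs) differ, a forward primer can favor one enough to make a minority transcript the majority clone. Repeating the PCR repeats the bias, and a strong band does not exclude it.

Remedy: Above all, amplify every strain with at least two forward primers, including strains that have given no trouble.

1. Search the reference for extra exon copies, extending many kilobases upstream. Copies that match there may differ in your strains.
2. Place one forward primer in the 5′ UTR near the start codon and another farther upstream, without overlap. Run each separately with the same 3′ UTR primer.
3. Keep tissues apart, since the copies may be expressed differently, and clone products of every size.
4. Sequence about twelve clones per reaction and keep separate tallies. Detecting a form at amplicon frequency f with 95% probability requires ln(0.05)/ln(1−f) clones, or 29 at 10%. Extra clones improve detection but leave the bias intact.
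5. Sort clones by coding sequence and UTR together. A rare variant with its own UTR suggests another copy. Look for each singleton in the other reaction before discarding it.
6. Accept one sequence only if both primers support it and nothing else recurs except splice variants. Otherwise, as in this strain, sequence the genomic locus and upstream region, assign each transcript to a copy or allele, and deposit all confirmed forms.

Further checks: Measure predominance by 5′ RACE from a shared exon, which needs no gene-specific forward primer. Survey strains by copy-specific genomic PCR, confirming absences by sequencing. Test suspected loss of function by complementation.

How often primers reverse a majority is unknown, and two that agree can still miss a divergent copy.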